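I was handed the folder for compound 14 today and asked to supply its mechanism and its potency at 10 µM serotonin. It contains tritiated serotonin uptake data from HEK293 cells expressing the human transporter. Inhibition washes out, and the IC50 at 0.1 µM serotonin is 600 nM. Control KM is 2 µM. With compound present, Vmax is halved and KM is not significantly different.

I could write "noncompetitive, 600 nM," but that leans entirely on a KM fitted to weakened uptake. Serotonin drives the transporter into the inward-facing state, since the potassium-bound return is slowest. If 14 prefers that state, my answer could be nearer 200 nM.

First, and most importantly, I need full inhibition curves side by side at 0.1, 2 and 10 µM serotonin. I will keep uptake linear and copy the saturation assay's preincubation, since earlier substrate exposure may matter.

Second, I will calculate R = IC50(low)/IC50(high), with a confidence interval. About 0.2 means competitive, 1 means pure noncompetitive, and 20 means uncompetitive. Values in between suggest mixed binding.

Third, I will fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, with θ = [S]/(KM + [S]). Kic and Kiu are apparent constants for resting and saturated transporter. I would need a cycle model to turn them into state affinities.

Fourth, I will revisit the folder. With a fraction f of Vmax left, relative KM should be f + (1 − f)Kiu/Kic. If Kiu/Kic were 0.25, that would be about 0.6 here. An interval covering both 0.6 and 1 would settle nothing, while one excluding my prediction would send me to check equilibration and protocol differences.

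Fifth, I will compare radioligand displacement in sodium and potassium buffers. Potassium should weaken an outward-preferring compound and strengthen an uncompetitive one, while a mixed inhibitor may not move.

Sixth, I will plot reciprocal radioligand binding against inhibitor at several serotonin concentrations. Parallel lines would mean mutually exclusive binding, which is possible even with uncompetitive transport inhibition.

The expected shifts rest on few compounds and on modeling, and different ion gradients or another slow step could undo the reasoning. Until I have the curves, my report will say "apparently noncompetitive; IC50 may be severalfold lower at high serotonin."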